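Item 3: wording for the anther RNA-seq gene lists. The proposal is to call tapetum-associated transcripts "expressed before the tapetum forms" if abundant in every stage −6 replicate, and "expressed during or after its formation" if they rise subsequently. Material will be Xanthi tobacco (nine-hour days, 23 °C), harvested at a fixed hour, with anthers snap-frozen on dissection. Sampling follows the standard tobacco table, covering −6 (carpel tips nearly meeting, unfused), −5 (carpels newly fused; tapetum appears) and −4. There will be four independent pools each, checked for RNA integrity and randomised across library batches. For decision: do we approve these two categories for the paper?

The boundary between these categories is one stage wide. The table puts tapetum appearance at −5, and the only sample representing "before" is −6, immediately beside it. Carpel tips nearly meeting and carpels newly fused are separated by very little growth, so there is almost no allowance for timing error.

How large might that error be? The buds are being staged by their carpels, while the claim concerns a cell layer inside the anther. The table links those events in the material used to construct it, and nothing here establishes the same alignment in Xanthi under nine-hour days at 23 °C. Cultivar and conditions could shift one organ relative to the other. I cannot say that they have, but a shift of a single stage, or less in the oldest buds, would use up the entire margin.

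Abundance offers little protection. Tapetal transcripts can be very highly expressed, so one present at 1,000 transcripts per million in advanced anthers would still read around 100 if those anthers supplied a tenth of a pool's RNA. Requiring it in all four replicates guards against an occasional misplaced bud, but a systematic offset would appear in all four and look convincingly reproducible.

The fixed harvest hour deals with daily rhythms, snap-freezing and integrity checks cover degradation, and randomisation keeps library batch from masquerading as stage. None of these tells me whether a tapetum is already present, which is exactly what the first label asserts. Sectioning would take days, a small cost beside sequencing twelve libraries that might contain no pre-tapetal sample.

I would hold approval until anthers from about ten buds per stage, grown under these conditions and staged by the same carpel criteria, have been sectioned before the main harvest. If the tapetum is consistently absent at −6 and appearing at −5, approve both categories as written. If it is already forming at −6, move the baseline to the latest earlier stage whose sections lack it, and define both lists against that stage.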